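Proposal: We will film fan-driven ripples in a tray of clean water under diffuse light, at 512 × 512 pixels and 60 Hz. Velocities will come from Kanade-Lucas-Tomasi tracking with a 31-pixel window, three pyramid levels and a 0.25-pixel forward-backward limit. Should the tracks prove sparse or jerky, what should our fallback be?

Review: The tracker is being asked to recognise something that resembles its neighbours and keeps changing shape. In such scenes, a small patch can probably fit the wrong feature better than the right one, and coarse pyramid levels bring more wrong features within reach. Your ripples fit that description, so jerks may be false jumps, which would make the surface seem more agitated than it is.

Shrinking the window to cope with deformation is tempting, but the fallback should be a much larger one. Use about 129 × 129 pixels to pool many ripples, and one pyramid level to keep the search nearby. Relax the forward-backward limit to about 8 pixels, since 0.25 can reject most water tracks. These values are only roughly tuned, so overlay the tracks on a short clip and look for remaining jumps before processing the rest.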